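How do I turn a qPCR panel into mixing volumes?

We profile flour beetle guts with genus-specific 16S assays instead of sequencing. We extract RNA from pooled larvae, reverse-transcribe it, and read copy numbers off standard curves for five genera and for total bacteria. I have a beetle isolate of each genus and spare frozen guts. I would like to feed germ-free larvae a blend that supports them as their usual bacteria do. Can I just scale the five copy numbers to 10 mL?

Rerun the panel on genomic DNA and calculate your volumes from that. Reverse-transcription qPCR counts rRNA molecules, just as cDNA sequencing samples them, and a perfect standard curve cannot tell you how many cells held those molecules. Ribosome content differs among taxa and growth states, so your current numbers may exaggerate the top genus or promote the wrong one. Blending cells accordingly can turn suitable strains into an inoculum that larvae survive less well than having no bacteria.

Start by extracting total DNA from several independent gut pools with a bead-beating soil kit. Run your assays without reverse transcription and express each genus relative to total bacterial 16S. If much of the total is unexplained, sequence V3–V4 to find the missing genera.

Then assign each isolate a share equal to its genus's mean relative abundance divided by the sum for all included genera. This rescaling enlarges the biggest share. If it goes far past anything seen in your pools, bring in additional beetle isolates.

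Choose the overall dose from plate counts of the flour the colony normally feeds on. Grow the isolates individually, resuspend them at matching viable densities in buffer without nutrients, and add 10 mL times its share of each.

Test the blend alongside larvae given the natural community and larvae kept germ-free. Use replicate dishes as your statistical units and measure both weight and survival, because normal hatch can conceal a bad blend. If survival is lower than in germ-free dishes, the blend is doing damage. Afterwards, culture the survivors' guts, as the host will not necessarily rebalance what you supplied. Try a smaller share of the dominant isolate before changing membership.

Do not skip that test. Direct evidence on recipes is sparse, labs report mixed results, and DNA is still affected by dead cells and gene copy number, so you need to confirm this in your beetles.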